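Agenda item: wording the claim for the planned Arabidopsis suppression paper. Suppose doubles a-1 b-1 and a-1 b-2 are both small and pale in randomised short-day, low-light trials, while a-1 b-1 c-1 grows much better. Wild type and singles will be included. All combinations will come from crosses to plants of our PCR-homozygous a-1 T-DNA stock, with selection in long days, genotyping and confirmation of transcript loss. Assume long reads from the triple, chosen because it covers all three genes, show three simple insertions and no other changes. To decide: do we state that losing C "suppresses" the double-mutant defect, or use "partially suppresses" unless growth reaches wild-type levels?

The trials will register size and colour in particular lines, while "suppresses" says that losing A and B causes a defect which losing C relieves. To get from one to the other, the genes must be disrupted, the growth difference must be real, and C must be the relevant difference between double and triple.

Genotyping and transcript loss support the first link, and randomisation guards the second against shelf position. Could an unrelated new mutation be rescuing the triple? Its clean long reads largely dispose of that.

But what do those reads say about the doubles? The only genome examined belongs to the plant that grows well. T-DNA stocks can carry extra insertions or rearrangements, and PCR homozygosity at a-1 says nothing about other loci. A hidden lesion in that stock could pass into both doubles and be lost in building the triple. That would give two sick doubles, a healthier triple and exactly the expected sequence, with C doing nothing.

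Don't two b alleles protect against this? They make a peculiarity of either b line unlikely, but both doubles share the a-1 source. A healthy a-1 single would not settle it either, since the lesion could be segregating among stock plants or matter only when B is absent. Selection in long days could also let a defect specific to short days and low light become fixed unnoticed. This is only a risk, but adding "partially" would not remove it, because either wording credits C.

Before fixing the claim, obtain long reads from the two double lines used in the trials and compare them with the triple. If they carry an additional plausible lesion, cross it out and repeat the growth comparison, dropping the claim if the defect disappears. If they carry only the intended insertions, write that c-1 "partially suppresses" the defect when the triple remains measurably below wild type, and "suppresses" when it reaches comparable growth.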